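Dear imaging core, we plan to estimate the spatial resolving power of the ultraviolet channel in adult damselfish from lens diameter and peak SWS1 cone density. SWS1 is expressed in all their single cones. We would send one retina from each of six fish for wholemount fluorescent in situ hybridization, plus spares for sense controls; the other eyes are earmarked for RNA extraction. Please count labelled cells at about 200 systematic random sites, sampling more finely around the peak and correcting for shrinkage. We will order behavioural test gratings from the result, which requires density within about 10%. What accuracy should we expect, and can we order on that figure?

Two hundred systematic sites, with finer sampling at the peak, should keep counting error modest. You have allowed for shrinkage, and six fish will show the variation between individuals. All of that, however, gives the density of labelled cells, which equals cone density only if nearly every SWS1 cone lights up.

Wholemount hybridization works best in embryos and larvae, where the tissue is thin, permeable and easily made transparent. An adult damselfish retina is thick, with vitreous on one face and pigment epithelium reaching between the photoreceptors on the other. Probe access can be uneven, pigment can hide signal, and stronger digestion can damage the cones. The risk is an undercount, possibly worst in the crowded region you care about. Sense controls reveal background but say nothing about missed cells, and six retinas could agree closely while sharing the same bias. We therefore could not promise 10% from labelled counts. Missing a quarter of the cones, for example, would also lower your resolving power estimate by about 13%.

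Fortunately, you do not need the label. Since all single cones express SWS1, counting single cones gives the density you want, and they can be distinguished from double cones by size, shape and position in the mosaic. Differential interference contrast imaging at the inner segments shows this in an ordinary fixed wholemount, where gaps in the pattern also expose damage. It uses the same six retinas and leaves the other eyes for RNA. Please dark-adapt the fish before dissection so that the pigment epithelium comes away cleanly.

The conversion to acuity has its own condition: cone spacing predicts behaviour best where each cone has a private output, as in the primate fovea. Fish generally pool cone signals, so your figure will be an upper limit, and the gratings should extend from just beyond it to severalfold coarser.

Send the retinas for morphological single-cone counts with your existing sampling scheme, and drop the hybridization. Density within about 10% is a reasonable expectation from intact mounts, and that is the figure to order from.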